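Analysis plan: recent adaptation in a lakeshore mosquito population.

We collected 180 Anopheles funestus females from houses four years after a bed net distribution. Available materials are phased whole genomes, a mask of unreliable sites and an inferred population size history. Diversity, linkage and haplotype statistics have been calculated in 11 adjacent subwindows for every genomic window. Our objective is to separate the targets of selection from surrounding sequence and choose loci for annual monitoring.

A new allele partway to fixation leaves one common haplotype among diverse others, much like a completed sweep's flank. Classifiers taught only completed sweeps mostly label such centered targets linked, and rarely soft.

We will therefore train nine classes: neutral, plus completed hard, completed soft, partial hard and partial soft, each placed centrally or in a flanking subwindow. Simulations will follow our inferred history, stopping partial sweeps at frequencies between 0.20 and 0.99. We expect to regain most partial hard sweeps with little loss elsewhere. Because outside evidence is mixed, the analyst must verify this against a five-class model on reserved simulations.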